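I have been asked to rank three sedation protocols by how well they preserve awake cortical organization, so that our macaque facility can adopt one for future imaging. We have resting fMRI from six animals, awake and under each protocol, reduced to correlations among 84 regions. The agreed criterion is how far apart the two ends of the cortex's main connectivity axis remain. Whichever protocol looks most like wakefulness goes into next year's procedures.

This ranking rewards finding no difference, so an insensitive analysis could pick the wrong drug. The criterion is principal gradient range, and the diffusion embedding defaults, normalized angle at 10% density, can miss its contraction. Possibly eight connections per region and a flattening kernel leave too little contrast.

Before comparing protocols, I will fix cosine similarity at 10% density as primary. Alongside it I will run normalized angle at 10%, 50% and 90%, and cosine at both higher densities. Alpha can stay at 0.5, since it has little influence.

Every affinity graph needs to be connected, because fragmentation can inflate range and make a sedated animal look awake. If any breaks apart, I will raise density for all scans.

Within each setting, I will rank protocols by their standardized difference from wakefulness, and the facility will get every ranking with its uncertainty. Support for cosine rests on few animals, so agreement across settings is my check. I will not call a protocol awake-like merely because the defaults return a nonsignificant result.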